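A recording pipette pushes out a little fluid as it approaches a neuron. In rat hippocampal slices, the ATP and GTP in that fluid possibly suppress synapses, so clean recordings can miss connections.

A slow calcium indicator, strongly expressed in mouse dentate neurons, makes them more excitable and can provoke seizures that occasional checks miss. In both examples, the measuring equipment reaches living tissue and the supposed baseline may already be a response.

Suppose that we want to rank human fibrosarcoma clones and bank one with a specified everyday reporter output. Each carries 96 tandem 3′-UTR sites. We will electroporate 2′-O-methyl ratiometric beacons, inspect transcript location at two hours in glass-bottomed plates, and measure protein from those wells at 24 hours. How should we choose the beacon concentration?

Match the parts before choosing.

| Part | Slice | Mouse | Clones |
|---|---|---|---|
| Added agent | Pipette fluid | Indicator | Beacon |
| Process touched | Transmission | Firing | RNA turnover, probably |
| Error | Too low | Too high | Too high |

The parallels err in opposite directions, so the last entry must be learned. A heavily loaded clone could meet the specification, then fall short when grown from the bank without probe.

Beacons at 1.6 µM or more raise mRNA and protein in this fibrosarcoma system, though not in every line. Detection plateaus lower, at about 0.4–0.8 µM. Make two separate tests.

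- For counting, titrate from 0.05 to 5 µM against coding-region single-molecule FISH at five hours.
- For perturbation, compare quantitative RT-PCR and flow cytometry at 24 hours with cells electroporated without probe.

Screen at the lowest plateau dose that leaves expression unchanged.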